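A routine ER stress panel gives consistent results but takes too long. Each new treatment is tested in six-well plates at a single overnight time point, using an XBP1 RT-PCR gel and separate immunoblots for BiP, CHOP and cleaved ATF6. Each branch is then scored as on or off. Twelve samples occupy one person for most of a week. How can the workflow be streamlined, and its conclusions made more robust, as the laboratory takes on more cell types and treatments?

Replace the gel and routine blots with one qPCR panel from 24- or 96-well cultures, and use the time saved for extra time points. A single overnight sample can miss transient signalling, while on/off scoring hides differences in strength.

- Measure spliced and total XBP1 plus DNAJB9 for IRE1, CHOP and TRIB3 for PERK, and HSPA5 and SEL1L for ATF6, with two validated reference genes.
- Sample at about 2, 6 and 16 hours, staggering treatments for a single harvest. Direct lysis and prealiquoted 384-well primer plates should give results in one or two days.
- Include vehicle, a positive control such as 300 nM thapsigargin, and a viability measurement for every cell type.
- Report fold changes with confidence intervals from three independent experiments, alongside the percentage of that cell type's positive control response.

Before switching, run both workflows on about twelve samples spanning weak and strong responses, and check primer efficiencies. Freeze spare protein lysates with phosphatase inhibitors so that important findings can be confirmed without repeating the culture. CHOP also responds to other stresses and BiP is not exclusive to ATF6, so claims about a particular sensor need an inhibitor, knockdown or direct activation blot.

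Record flat XBP1 results as "splicing not induced", since IRE1 can signal through its kinase without inducing splicing, for example during Salmonella infection. This may not hold in other systems, so where a negative matters, check phosphorylated versus total IRE1 from about 1 hour before calling the sensor off.

For hundreds of treatments in a few lines, stable reporters become worthwhile. For many cell types with unfamiliar responses, consider 3' RNA sequencing.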